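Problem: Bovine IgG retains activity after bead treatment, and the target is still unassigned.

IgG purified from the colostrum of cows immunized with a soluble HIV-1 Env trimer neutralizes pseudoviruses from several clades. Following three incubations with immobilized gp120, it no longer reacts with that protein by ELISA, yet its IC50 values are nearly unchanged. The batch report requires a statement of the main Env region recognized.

Likely explanation: The adsorbent was a monomer, whereas neutralization is measured on trimers. Antibodies to the V3-glycan/N332 supersite can be left behind, possibly because they prefer trimers or because recombinant gp120 carries different glycans. Reporting apex, interface or gp41 activity by elimination could therefore mislabel the batch.

Action: Assay untreated IgG against matched wild-type and supersite-knockout pseudoviruses in a minimum of four backgrounds, preferably cross-clade. Include mutants missing one glycan and mutants missing two, as a nearby glycan may compensate for a single loss. For purified IgG, the fold loss is mutant IC50 divided by wild-type IC50. Examine apex residues 160, 166, 169 and 171 in the same run, and add interface mutants if needed.

Interpretation: Reproducible knockout effects take priority over unsuccessful depletion. Name the dominant region from the median shift and the share of viruses affected, or enter mixed or undefined.

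Limits: This behavior is known from broad human infection plasmas, where findings vary between laboratories. It may not apply to immunized cattle. Check by recording both assays for each batch.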